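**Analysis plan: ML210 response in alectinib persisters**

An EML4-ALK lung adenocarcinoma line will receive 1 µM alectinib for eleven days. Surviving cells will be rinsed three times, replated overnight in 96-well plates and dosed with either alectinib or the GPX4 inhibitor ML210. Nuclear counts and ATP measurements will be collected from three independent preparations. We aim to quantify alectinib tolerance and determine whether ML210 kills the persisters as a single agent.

We will measure phospho-ALK during the assay before treating any washed well as uninhibited. Alectinib can leave ALK suppressed after a day in drug-free medium. This could depress vehicle controls, exaggerate tolerance and make ML210 part of an unrecognised combination.

1. **Sampling.** Sister cultures will undergo identical rinsing and replating, with lysis on days 0, 1, 3, 7 and 15 and at each dosing and readout.
2. **Recovery.** With r defined as phospho-ALK divided by total ALK, we will calculate (r_washout − r_on-drug)/(r_parental − r_on-drug). Our working threshold, chosen by convention for this project, is 0.8. Phospho-ERK and phospho-AKT will not qualify, because EGFR/HER3 can restore them independently.
3. **Groups.** We will compare parental cells, persisters maintained on alectinib, newly washed persisters and persisters first reaching the threshold. Choosing the earliest time limits reversal of tolerance.
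4. **Duration.** A parental pilot will set the assay length, since alectinib's effect can take well over a week to develop fully. If inhibition falls short of half, we will lengthen the assay or report IC30.
5. **Outcomes.** Change from time-zero counts will accompany vehicle-normalised viability, with viability-normalised caspase activity corroborating tolerance. Growth-rate correction will not count as a remedy, because it shares the vehicle control.
6. **Deciding comparison.** Recovered persisters will receive ML210 with and without alectinib, alongside a fresh tolerance test. Killing without alectinib will support independence from ALK inhibition. Joint loss of tolerance and sensitivity will be reported as unresolved.
7. **Wording.** "Without concurrent ALK inhibition" will require verified ALK activity. Other results will be described as obtained in inhibitor-free medium at the stated interval, with suppression possibly continuing.

The evidence behind these precautions is narrow. It does not establish when ALK recovers, how much viability is biased, or whether GPX4 sensitivity depends on ALK suppression.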